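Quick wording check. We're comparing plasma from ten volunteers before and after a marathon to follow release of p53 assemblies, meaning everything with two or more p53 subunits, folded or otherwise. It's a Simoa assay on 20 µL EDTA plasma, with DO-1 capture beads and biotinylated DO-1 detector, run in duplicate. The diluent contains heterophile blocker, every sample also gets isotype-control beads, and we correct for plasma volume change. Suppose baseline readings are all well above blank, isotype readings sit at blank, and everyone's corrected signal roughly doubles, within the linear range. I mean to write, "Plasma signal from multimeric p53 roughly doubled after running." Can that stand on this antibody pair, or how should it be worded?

Start with what a molecule must do to be counted. DO-1 recognises one short, linear stretch near the N-terminus of p53, and each subunit carries only one copy. A captured monomer has therefore used up its only site and cannot bind the detector. A signal requires at least two accessible copies in the same particle. The pair cannot distinguish normal tetramers from misfolded aggregates or other complexes containing several p53 subunits, but your definition includes all of these.

Next, ask whether something else could join bead to detector. Human antibodies against mouse immunoglobulin can do that, but you have included a blocker, and your isotype beads read at blank. Together those argue well against such bridging and against general stickiness. Runners also lose plasma water, which concentrates proteins, but you have corrected for that. With baselines well above blank and readings in the linear range, neither background noise nor saturation is a plausible source of a doubling in all ten people.

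Finally, consider how signal relates to amount. Larger assemblies offer more binding sites and may be detected more efficiently, while subunits whose site is missing, modified or covered may be overlooked. Twice the signal therefore need not mean exactly twice as many assemblies, or twice their mass. That would matter if you were claiming a doubled concentration or release rate. Your sentence reports signal, which is what you measured, and "after running" gives the timing without asserting a tissue source or mechanism.

Yes, you can confidently keep the sentence as written: "Plasma signal from multimeric p53 roughly doubled after running." The antibody pair and your controls support it for multimers as you have defined them.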